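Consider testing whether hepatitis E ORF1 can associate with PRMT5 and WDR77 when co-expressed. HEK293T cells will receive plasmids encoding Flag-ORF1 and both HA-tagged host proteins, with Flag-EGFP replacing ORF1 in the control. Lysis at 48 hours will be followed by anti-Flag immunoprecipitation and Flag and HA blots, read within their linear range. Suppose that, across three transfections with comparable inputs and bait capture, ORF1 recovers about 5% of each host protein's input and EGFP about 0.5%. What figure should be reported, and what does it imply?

Report about tenfold enrichment of both PRMT5 and WDR77 with Flag-ORF1 over Flag-EGFP, together with the underlying recoveries of about 5% and 0.5% of input. This supports the conclusion that ORF1 can associate with both host proteins when they are co-expressed in HEK293T cells.

The figure comes from dividing 5% by 0.5%. Calculate that ratio for each host protein in each transfection, and show the three values with their mean and spread. The EGFP sample measures what is recovered through the beads, antibody and an unrelated Flag-tagged protein. Comparable inputs and bait capture mean that the difference is not explained by having more material in the ORF1 samples, and blots read within their linear range make the ratio meaningful. A recovery of 5% is respectable for a co-immunoprecipitation, since only some of each host protein will be bound, bait capture is incomplete, and complexes are lost during washing.

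High expression can favour binding that would be scarce at natural concentrations. That would matter if the claim were that endogenous PRMT5 and WDR77 bind ORF1 during viral replication. Here the question is whether they can associate when co-expressed, which is exactly the condition tested. The host proteins are also just as abundant in the EGFP control, so their abundance alone does not account for the tenfold difference. Overexpression therefore leaves this conclusion intact.

The word "associate" is appropriate because co-immunoprecipitation recovers whole complexes. PRMT5 and WDR77 bind each other tightly, and their similar recovery fits ORF1 bringing them down together, without requiring direct contact with each.

A suitable results sentence would be: "In co-transfected HEK293T cells, PRMT5 and WDR77 each co-immunoprecipitated with ORF1 at approximately ten times the EGFP control level (5% versus 0.5% of input, three transfections)."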